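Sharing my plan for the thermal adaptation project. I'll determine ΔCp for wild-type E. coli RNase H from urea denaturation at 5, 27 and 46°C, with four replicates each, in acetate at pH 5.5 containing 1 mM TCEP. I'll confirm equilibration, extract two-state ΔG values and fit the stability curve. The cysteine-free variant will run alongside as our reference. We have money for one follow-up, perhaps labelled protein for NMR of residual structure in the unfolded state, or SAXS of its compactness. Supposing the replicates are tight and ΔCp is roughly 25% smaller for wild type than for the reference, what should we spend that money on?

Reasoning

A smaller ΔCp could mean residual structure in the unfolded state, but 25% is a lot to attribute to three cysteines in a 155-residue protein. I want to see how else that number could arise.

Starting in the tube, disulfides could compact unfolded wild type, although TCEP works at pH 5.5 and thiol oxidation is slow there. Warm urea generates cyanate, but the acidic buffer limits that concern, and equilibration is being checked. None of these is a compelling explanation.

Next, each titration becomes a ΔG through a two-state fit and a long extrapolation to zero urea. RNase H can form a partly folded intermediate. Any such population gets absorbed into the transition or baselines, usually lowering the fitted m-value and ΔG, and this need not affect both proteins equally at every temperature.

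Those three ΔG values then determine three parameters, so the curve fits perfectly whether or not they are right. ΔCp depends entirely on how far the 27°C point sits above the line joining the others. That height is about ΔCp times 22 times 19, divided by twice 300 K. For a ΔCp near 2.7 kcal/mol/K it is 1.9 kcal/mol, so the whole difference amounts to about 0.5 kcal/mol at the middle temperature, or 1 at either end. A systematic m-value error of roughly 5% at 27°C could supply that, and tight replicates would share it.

So could an end point that reads too high. Which is it? The arithmetic cannot choose, and what decides it is an empirical fact about this protein. Wild-type apparent ΔG plateaus below about 15°C instead of continuing to fall, even when equilibrated in TCEP. This depends on one cysteine, by an unknown mechanism, so the reference escapes it. At 5°C the excess can be around 1 kcal/mol, enough to lower ΔCp by a quarter.

Simply adding temperatures and fitting them all would not cure that, because every plateau point pulls the curve flatter. Dropping one at a time could also mislead, since any remaining cold points would preserve the bias. Nor would I anchor the curve with a thermal melt, as wild type does not refold well after heating at this pH. The cold range has to be left out as a block and tested against the rest.

I would spend the money on duplicate urea melts of both proteins at 15, 25, 35, 42 and 50°C, provided the warm samples stay soluble with usable baselines. Fit those alone, extrapolate to 5°C, and exclude the cold value, saying so, if it lies above the prediction beyond error. I expect wild-type ΔCp to rise towards the reference, leaving little for NMR or SAXS to explain.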